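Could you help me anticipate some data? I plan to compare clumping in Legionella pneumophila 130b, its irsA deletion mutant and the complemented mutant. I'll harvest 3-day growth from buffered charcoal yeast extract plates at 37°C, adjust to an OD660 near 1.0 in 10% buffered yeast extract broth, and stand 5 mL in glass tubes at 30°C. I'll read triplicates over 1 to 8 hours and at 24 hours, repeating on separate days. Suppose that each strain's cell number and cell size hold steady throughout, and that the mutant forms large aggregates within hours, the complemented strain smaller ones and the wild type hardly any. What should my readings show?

The important detail is that the tubes stand still, so OD660 reports how much material remains suspended in the light path. Single Legionella cells settle very slowly, roughly millimetres per day, whereas settling speed rises steeply with particle size and large aggregates can clear the upper liquid within hours.

Lysis in dilute broth would also lower the OD and could look like settling. That would require the mutant to lose a substantial share of its cells, however, and you have specified steady cell numbers and sizes for every strain. Lysis, growth and shrinkage therefore cannot account for the differences, which will reflect aggregation and settling.

The mutant's OD should fall earliest and furthest, with a clear decline during the 1 to 8 hour readings and, by 24 hours, a much clearer upper layer above a visible sediment. The wild type should stay near its starting value of 1.0, perhaps drifting down modestly overnight. The complemented strain should lie between them, since its smaller aggregates settle more slowly. Exact values will depend on aggregate size and reading height.

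Read at the same height above the sediment each time without disturbing the tubes, and plot each reading as a percentage of its starting OD. Expect wild type highest, complemented mutant intermediate and deletion mutant lowest, consistent with loss of irsA increasing clumping and complementation partly reversing it.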